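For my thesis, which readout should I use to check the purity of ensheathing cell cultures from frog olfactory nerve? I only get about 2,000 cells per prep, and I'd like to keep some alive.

I'd immunostain a small sister culture and report the percentage of nuclei belonging to marker-positive cells. Flow cytometry would consume your prep, and qPCR can't give a percentage.

1. Seed 300 to 400 cells in a 5 to 10 µl drop on polylysine and laminin coated glass, keeping it humid while they attach. Keep the rest growing.
2. After one or two days, fix in 4% PFA for 10 to 15 minutes.
3. Stain for vimentin and fibronectin with DAPI, adding Sox10, p75 or S100 if possible. Vimentin alone can't establish purity because fibroblasts can express it too, and fibronectin helps flag them. Nuclear Sox10 is easiest to count, if it labels your ensheathing cells.
4. Count the whole spot. Two hundred cells gives roughly ±4 percentage points at 90% purity. Report at least three independent preps.

Validate the antibodies on frog olfactory nerve sections first, including a no-primary control, because cross-reactivity is uneven and this costs no cultured cells. These markers also label Schwann cells, so clean dissection matters.

If you have a glial reporter line, live counting spares every cell, once you've checked it against staining. In the larval Xenopus olfactory nerve, though, sox10-GFP can miss the fusiform cells wrapping axon bundles, so it could make a good culture look impure. This may not hold for your animals or cultures, so compare it with vimentin in both. Phase contrast is useful for watching for fibroblast overgrowth, but ensheathing cells change shape too much for it to establish purity. Recheck near the day you use the cultures, since their composition drifts.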